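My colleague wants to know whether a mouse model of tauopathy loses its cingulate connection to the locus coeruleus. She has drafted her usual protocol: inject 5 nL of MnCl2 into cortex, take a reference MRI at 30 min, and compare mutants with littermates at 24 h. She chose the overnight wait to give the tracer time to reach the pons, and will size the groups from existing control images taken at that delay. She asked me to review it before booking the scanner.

The protocol needs a 6 h scan before the groups are sized. Mn(II) moves at something like 5 mm/h, so it can reach the pons within about two hours. By the next day, the cortical deposit is nearly gone, and the locus coeruleus is likely to be fading. Nearer structures such as the pallidum may still be gaining, possibly through the striatum, which makes a 24 h image look deceptively well timed.

This could spoil the genotype comparison. Faded controls leave little signal for mutants to lose. If mutant transport is slow, those animals could even look brighter at 24 h, suggesting a stronger connection.

She should image before injection and at 30 min, 6 h and 24 h. After alignment and normalization, she should compute 100 × (S(t)/S(30 min) − 1), with S the mean in a region about 0.3 mm wide. She can then model genotype, time and their interaction, with mouse as a random effect.

The expected timing has limited support and may shift with disease. A pilot series in both genotypes should confirm source fading, exclude ventricular spillover and set the primary time and sample size.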